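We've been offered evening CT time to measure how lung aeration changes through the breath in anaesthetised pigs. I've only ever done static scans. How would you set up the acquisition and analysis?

I'd use cine CT at a fixed table position during uninterrupted ventilation, plus whole-lung breath-hold scans to show how representative that level is.

1. Position the pig supine under stable intravenous anaesthesia, with neuromuscular blockade if authorised and depth is monitored. Start with volume control at 8 mL/kg, PEEP 5, 15 to 20 breaths a minute and I:E 1:2. Keep FiO2 around 0.4 to limit absorption collapse.
2. Recruit the same way before each condition, then allow ten minutes to settle.
3. Take whole-lung scans during end-inspiratory and end-expiratory holds. Choose a cine level 2 to 3 cm above the expiratory diaphragm dome.
4. Scan three to five breaths at 100 to 120 kV and about 150 to 200 mA, using the widest collimation and a rotation of 0.5 s or less. Reconstruct 2.5 to 5 mm slices every 0.1 to 0.2 s with a standard kernel, and avoid contrast.
5. Record airway pressure and flow with the scanner's exposure signal, so that frames can be matched to phase.
6. Segment every frame, including collapsed lung, which automatic thresholds miss. Plot mean HU against phase for the whole section and three ventrodorsal bands.
7. Report nonaerated (-100 to +100 HU), poorly aerated (-500 to -100), normal (-900 to -500) and hyperinflated (below -900) fractions by mass, weighting voxel volume by (1 + HU/1000).

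The main trap is that lung slides through the slice, so track vessel landmarks across adjacent slices. At this level in pigs, inspiration tends to bring in denser lung from nearer the hila, so the measured density fall is probably a little conservative. That gradient isn't found everywhere, so check it across three adjacent inspiratory cine slices, excluding large vessels and bronchi. The cranial rise in HU/mm times the caudal displacement estimates how much is masked.

If you need the same tissue followed throughout the lung, gated 4D CT with deformable registration is better, though it needs regular breaths and more analysis. Holds alone will do for comparing the extremes, but tend to overstate tidal recruitment.

Spend the first evening with a ventilated sponge or test lung, checking synchronisation, tube heating limits, hose lengths and export. Ask the radiographer to keep the raw data so you can reconstruct again.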